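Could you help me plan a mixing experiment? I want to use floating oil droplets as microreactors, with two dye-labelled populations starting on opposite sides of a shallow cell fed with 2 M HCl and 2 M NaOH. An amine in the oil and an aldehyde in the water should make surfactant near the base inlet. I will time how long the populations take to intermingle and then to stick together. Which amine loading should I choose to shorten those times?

Find out which time responds to the reaction before you screen loadings. There is an amine and aldehyde emulsion in which these feeds, at millimetre depth, drive paired vortices with either reactant absent, while clustering requires the product. If yours behaves similarly, an amine screen could do little for intermingling.

1. Fix the depth, both pump rates, the withdrawal rate and the droplet count.
2. Run the full recipe, then one lacking amine, then one lacking aldehyde, with both feeds on throughout.
3. In each, map the circulation, average droplet velocities over 120 s and time the intermingling.
4. Separately, time the appearance of lasting clusters, noting runs where none form.

Circulation that survives without product should not be credited to it. Marked slowing in both omissions means that the product contributes, whereas slowing in just one implicates the missing reactant itself.

Screen amine loading against sticking time if both omissions suppress clusters. If intermingling is unchanged by them, explore feed rates for that step instead.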